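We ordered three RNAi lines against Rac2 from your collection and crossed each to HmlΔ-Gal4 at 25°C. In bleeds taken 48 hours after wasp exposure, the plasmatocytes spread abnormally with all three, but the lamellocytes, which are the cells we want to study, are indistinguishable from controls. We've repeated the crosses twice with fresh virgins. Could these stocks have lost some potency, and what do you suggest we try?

The stocks are probably fine, and the driver is the likely problem, so I'd switch to Tep4-Gal4 (Bloomington 76750). All three lines affect plasmatocytes, so the hairpins are working. Hml is switched off as lamellocytes differentiate, and some arise from lymph gland progenitors with little or no prior Hml expression, so your cells may receive very little hairpin.

To check, cross HmlΔ-Gal4 to UAS-GFP, bleed at 48 hours after exposure and counterstain with phalloidin. Bright plasmatocytes beside dim or dark lamellocytes would support this.

I'd then cross the same lines to Tep4-Gal4, confirming expression with GFP. Although known as a progenitor driver, it is also active in lamellocytes, more strongly than atilla-Gal4, and its early start should help clear existing protein. Expect stellate lamellocytes at 25°C, with plasmatocytes largely spared. If the effect is weak, raise larvae and matched controls at 29°C, and add UAS-Dicer-2 if the hairpins are long. If lamellocyte numbers fall, retest with the later msn-Gal4.

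If lamellocytes still look normal, knockdown may be incomplete or Rac1 may be compensating. Shape alone doesn't establish function, so score egg encapsulation at 48 to 72 hours as well, and compare with Rac2 null larvae, which are viable and known to encapsulate poorly.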